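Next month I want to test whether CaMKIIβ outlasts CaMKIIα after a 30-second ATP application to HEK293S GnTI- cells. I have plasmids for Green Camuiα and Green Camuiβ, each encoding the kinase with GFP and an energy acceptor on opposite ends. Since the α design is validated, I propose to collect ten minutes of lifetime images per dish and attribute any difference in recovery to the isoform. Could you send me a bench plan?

Establish what the β plasmid produces before you image. In cleared HEK293 lysate, a large fraction of Green Camuiβ runs below full complex size, while Green Camuiα runs normally. Neither the reason nor the consequence for signals is settled. It matters to your question because neighbouring CaMKII subunits phosphorylate each other to extend activity.

1. Obtain CaMKIIβ with a single GFP as your same-isoform reference, and GFP-tagged CaMKIIα as a marker of full complexes.
2. Transfect these and Green Camuiβ into separate wells, using 2 µg of DNA and 2 million cells per well.
3. After 48 hours, sonicate each sample in 250 µl of Tris-buffered saline. Spin for 10 minutes at 70,000 r.p.m. in a TLA110 rotor, and save both fractions.
4. Inject 20 µl of supernatant onto a Superose 6 10/300 size-exclusion column at 0.4 ml/min. Use 475 nm excitation and 507 nm emission. Peaks after the α marker represent smaller species.
5. Separate supernatants and pellets on a denaturing gel and probe for GFP.
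6. Examine that blot before the column traces. If you see fragments, address the cleavage and repeat, since a cut sensor can elute late too.
7. If most protein is in the pellet, or both β constructs elute late, change the extraction before faulting the design. Test untagged β as well, locating it in column fractions with a CaMKII antibody.
8. If the sensor is full length and is the only late sample, different linkers or tag positions are the first things to try. Put each candidate through these steps to learn whether the change helped.
9. If sensor and reference are intact and full size, calibrate with one mutant that cannot bind calmodulin and another lacking the autophosphorylation site.

Your unchanged Green Camuiα needs no sizing. Start the ATP comparison when a β sensor has passed step 9.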